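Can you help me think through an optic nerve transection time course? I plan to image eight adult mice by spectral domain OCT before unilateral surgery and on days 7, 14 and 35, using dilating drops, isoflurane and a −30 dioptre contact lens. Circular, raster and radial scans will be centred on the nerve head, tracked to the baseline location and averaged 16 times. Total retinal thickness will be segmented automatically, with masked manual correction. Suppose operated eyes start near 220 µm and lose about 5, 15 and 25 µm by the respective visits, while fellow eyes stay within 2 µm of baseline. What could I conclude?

Transection causes ganglion cells to die, removing their axons, cell bodies and dendrites. The layers containing these make up roughly 60 to 70 µm of a mouse retina and also hold cells and processes that survive. Losing 25 µm over five weeks is therefore anatomically reasonable. A small early change also makes sense, because debris takes time to clear and swelling can offset some initial loss.

The measurement question is whether differences in positioning, scanning or segmentation between visits could produce those numbers. Thickness varies with distance from the nerve head, and tilt or a misplaced boundary can shift a reading. To explain your result, however, those errors would have to reach 15 to 25 µm, grow in one direction and affect only operated eyes.

Your fellow eyes go through the same imaging and analysis and stay within 2 µm, which gives you a direct estimate of that variation. Tracking holds the location steady, averaging sharpens the boundaries, and masking keeps manual corrections from favouring the expected result. The day 14 and day 35 losses are about seven and twelve times that 2 µm margin. The day 7 loss is closer to it, so it is less decisive in a single mouse, but a consistent 5 µm fall across eight paired comparisons is credible. Session variation is too small either to create this trend or to hide much of it.

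You could conclude that optic nerve transection causes real, progressive retinal thinning of about 2% by day 7, 7% by day 14 and 11% by day 35, consistent with degeneration of ganglion cells and their processes. Thinning is fastest in the second week, at roughly 1.4 µm per day, and slows to roughly 0.5 µm per day afterwards.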